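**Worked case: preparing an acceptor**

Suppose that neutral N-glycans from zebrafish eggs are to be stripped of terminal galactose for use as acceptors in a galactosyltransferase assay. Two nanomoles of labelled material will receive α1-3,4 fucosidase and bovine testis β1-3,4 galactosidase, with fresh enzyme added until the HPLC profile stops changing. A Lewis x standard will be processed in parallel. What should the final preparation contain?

The reagent doing the removal is also being used to judge completion. Whatever it cannot recognise will both survive and go unreported. RNA sequencing has a similar blind spot: libraries that capture monophosphate ends miss hydroxyl ends, registering them only if something first converts them.

Here, ordinary galactose is the capturable end. A stable profile shows only that susceptible material has run out, so the yield of stripped acceptor may be overestimated, and poor incorporation blamed on the transferase.

Expect stripped ordinary antennae mixed with any that carry a known zebrafish modification, an additional β1-4 galactose on the Lewis x galactose. This resists bovine galactosidase and prevents removal of the antenna's fucose. Such antennae remain intact even when the standard digests completely, and their share cannot be predicted.

Analyse the final peaks by LC-MS. Retained antenna fucose and hexoses beyond the three core mannoses call for MS/MS, where a fragment containing two hexoses, one N-acetylhexosamine and one fucose supports a cap. Collect only peaks whose composition or structure excludes terminal galactose, and calculate the acceptor concentration from those.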